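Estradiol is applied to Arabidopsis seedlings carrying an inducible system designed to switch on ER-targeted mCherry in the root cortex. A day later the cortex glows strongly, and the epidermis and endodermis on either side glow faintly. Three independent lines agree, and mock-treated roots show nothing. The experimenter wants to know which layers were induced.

**Do three matching lines establish induction in the faint layers?**

No. Their shared construct can also yield free mCherry, which crosses plasmodesmata and produces a reproducible halo.

**What should be examined next?**

Take thin, highly magnified confocal sections through nuclei, with exposure set for the faint cells. ER signal forms a network and rings a dark nucleus. Free protein fills the nucleus and cytoplasm.

**How should layers with only free signal be reported?**

They probably receive mobile protein, although weak induction remains possible. Count only cells with clear ER signal as induced.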